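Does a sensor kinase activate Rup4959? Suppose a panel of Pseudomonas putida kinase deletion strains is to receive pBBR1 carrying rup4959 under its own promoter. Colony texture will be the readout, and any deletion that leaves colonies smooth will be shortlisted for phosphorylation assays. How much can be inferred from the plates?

A quick shortlist could include a kinase that has nothing to do with crinkling. To see why, start with the two requirements for a crinkly colony: a working plasmid gene and a responsive host. One disabling codon substitution defeats the first, so smoothness alone cannot demonstrate failure of the second.

It follows that the plasmid must be controlled. Triparental mating is the sensible starting route, given that some of these constructs are said to show rearrangements after electroporation but not conjugation. Sequencing the resident plasmid then tests the first requirement directly.

Next, a plasmid defect leaves with the plasmid, while a chromosomal defect stays. Grow each candidate without selection, confirm curing by antibiotic sensitivity and extraction, and mate in a verified copy. A few mutants give two clone types even then, so score 50 or more streaks on selective LB after 48 hours at 30°C.

Continued smoothness with intact plasmid points to the chromosome, and rescue by the kinase gene ties it to the deletion. Send the kinases that meet both conditions on to phosphorylation assays.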